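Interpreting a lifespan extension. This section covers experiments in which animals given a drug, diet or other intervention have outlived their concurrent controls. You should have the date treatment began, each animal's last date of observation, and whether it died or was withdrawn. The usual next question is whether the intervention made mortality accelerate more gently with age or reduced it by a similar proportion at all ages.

1. Secure an independent cohort before classifying the intervention. The shares of benefit assigned to slope and baseline can differ greatly between cohorts whose hazard ratios agree. Hundreds of animals per arm and a tiny P value offer no guarantee, because within-cohort uncertainty excludes cohort-to-cohort variation.

2. Present survival curves and the Cox hazard ratio first. They establish the benefit without requiring you to apportion it.

3. Set time zero at treatment onset in both arms, including only animals then alive. Earlier deaths cannot reflect treatment.

4. Fit the Gompertz model, h(t) = a·exp(bt), to each cohort on its own, since pooling hides disagreement. With flexsurv in R, use `flexsurvreg(Surv(t, event) ~ arm, anc = list(shape = ~arm), data = d, dist = "gompertz")`.

5. Give baseline hazard (the rate, a) and doubling time (ln(2)/b, where b is the shape) together, with intervals, as descriptions of that cohort. Because log HR(t) = Δlog(a) + Δb·t, one can compensate for the other. Suspect this before proposing a biological trade-off when they move oppositely.

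6. Probe the fit by overlaying it on Kaplan–Meier curves, refitting with delayed entry, and refitting with the longest lives censored. Surplus early deaths in the treated arm resemble slower aging, and a shortage resembles faster aging. Passing these checks does not replace step 1.

7. Calculate z = (Δb₁ − Δb₂)/√(SE₁² + SE₂²), where each Δb is one cohort's treatment effect on slope and SE is its standard error. Repeat for Δlog(a). This tests disagreement directly.

8. Classify only effects that reappear with similar direction and size. Describe the other parameter as unchanged only if its intervals sit tightly around zero. Lacking a second cohort, write that survival increased and the split awaits replication.

The supporting evidence is confined to female mice under varying husbandry and gives no failure rate. These checks are prudent but unvalidated, so judge stability from your own replicates.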